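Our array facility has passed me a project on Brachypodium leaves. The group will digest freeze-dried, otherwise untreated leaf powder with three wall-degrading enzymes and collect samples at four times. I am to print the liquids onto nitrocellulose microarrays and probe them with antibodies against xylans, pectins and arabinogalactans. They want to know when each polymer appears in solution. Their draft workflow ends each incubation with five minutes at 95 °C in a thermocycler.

An array can only show what is still dissolved when I print, just as an ELISA can only show what reaches the well. Heating liquid from untreated grass can remove much of its arabinogalactan and rhamnogalacturonan-I signal. The likely reason is that these glycans travel with proteins that precipitate, in which case taking out the powder first would not help. With all samples heated, I could report a polymer as scarce throughout and never see the mistake. Replacing that step is my priority.

1. I will set up enzyme-only blanks and replicate no-enzyme leaf controls, plus an extra control set to be heated.
2. At each time, I will move the digests to ice for five minutes.
3. I will centrifuge them at 4,000 × g for 15 minutes at 4 °C and put the cold supernatants through low-binding 0.2 µm filters.
4. I will snap-freeze single-use portions and keep them at −80 °C, lyophilizing any that need concentrating.
5. I will measure total sugar in a spare portion and thaw the rest on ice just before printing. A common dilution suits this question about release, whereas comparing composition would call for equal sugar.
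6. I will compare heated and unheated controls for each antibody group, permitting heat only where they agree within replicate scatter. The evidence is thin and the loss may vary with tissue and buffer, so I cannot apply a correction factor.
7. Because the enzymes survive chilling, I will print a clarified control containing a little soluble substrate, with and without freshly added enzyme. If enzyme lowers the signal, I will read that substrate's epitopes from heated portions, and pectins and arabinogalactans from unheated ones.

Finally, short fragments may not stay on the membrane, so a fading xylan spot could mean successful digestion. I will confirm that with a reducing-sugar assay.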